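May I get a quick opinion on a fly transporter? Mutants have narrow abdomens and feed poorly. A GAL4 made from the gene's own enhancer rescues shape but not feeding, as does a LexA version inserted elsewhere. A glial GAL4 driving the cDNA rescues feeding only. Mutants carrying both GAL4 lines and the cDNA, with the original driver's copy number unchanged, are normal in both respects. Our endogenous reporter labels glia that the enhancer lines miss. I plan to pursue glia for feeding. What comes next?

Pursue the glia. A gene's own enhancer fragment can sometimes impair one behavior and mask its rescue in both GAL4 and LexA versions, which is why one tests each alone and tries an unrelated enhancer before blaming missing cells. But your flies with both GAL4 lines feed normally while still carrying the fragment, so it is not blocking rescue. Knock the transporter down with the glial driver in otherwise normal flies, and measure intake against matched driver-only and RNAi-only controls. Reduced feeding, together with your rescue, would support a glial site of action.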